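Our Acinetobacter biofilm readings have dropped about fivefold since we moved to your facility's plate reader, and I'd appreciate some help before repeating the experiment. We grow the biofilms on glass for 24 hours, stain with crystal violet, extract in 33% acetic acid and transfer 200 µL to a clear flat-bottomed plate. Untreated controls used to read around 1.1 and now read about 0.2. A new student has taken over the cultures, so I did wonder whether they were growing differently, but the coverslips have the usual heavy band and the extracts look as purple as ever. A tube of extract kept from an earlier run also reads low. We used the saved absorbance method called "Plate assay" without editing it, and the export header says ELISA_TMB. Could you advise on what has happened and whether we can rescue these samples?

The reader is almost certainly measuring at the wrong wavelength. ELISA_TMB indicates a method for TMB ELISAs, normally read at 450 nm, where crystal violet absorbs weakly. Its peak is near 590 nm. Your old extract also reading low, along with the normal bands and color, points away from the student's cultures.

Please check the wavelength in the export, then create a new absorbance endpoint method at 590 nm (570 to 595 nm is fine, ideally matching your old reader). Turn off reference wavelength subtraction, which can remove real signal, and leave pathlength correction off unless you used it before. Save it under its own name.

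Read 200 µL of the old extract against a 33% acetic acid blank first. It should return close to its original value, allowing for small differences between instruments. If it stays low, send us the export and try it on another reader, so we can check our filter and optics.

Your samples should be recoverable, as the extracts keep well when sealed and dark. Simply reread them, using fresh aliquots if the plates have evaporated. Dried wells can be redissolved in 200 µL of 33% acetic acid, though those values will be more approximate. Please don't multiply the low readings by a correction factor, as they are too sensitive to background. Only runs whose extracts were discarded should need repeating.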